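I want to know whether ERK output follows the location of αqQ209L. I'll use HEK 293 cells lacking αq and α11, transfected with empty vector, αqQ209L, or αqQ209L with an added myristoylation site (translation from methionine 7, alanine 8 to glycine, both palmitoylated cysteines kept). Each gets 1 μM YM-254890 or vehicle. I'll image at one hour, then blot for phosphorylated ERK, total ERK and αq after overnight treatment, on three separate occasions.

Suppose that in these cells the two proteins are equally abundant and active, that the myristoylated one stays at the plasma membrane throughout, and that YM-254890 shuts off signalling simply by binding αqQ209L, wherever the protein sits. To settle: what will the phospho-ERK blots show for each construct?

A phospho-ERK blot reports the balance of kinase and phosphatase activity on ERK at lysis. It responds to αq location only if location changes signalling. Here binding alone is assumed to silence αqQ209L, so a protein held at the plasma membrane can be correctly positioned and still inactive.

The myristoylated construct could escape if its altered N-terminus prevented drug binding, which would look like protection by membrane retention. However, YM-254890 binds in the cleft between the GTPase and helical domains, away from the N-terminus, and these changes leave that pocket intact. Affinity would have to fall greatly, probably by tens of times or more, for 1 μM to become ineffective. Nothing given suggests such a change.

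Other inputs to ERK could also obscure the result. Serum growth factors raise phospho-ERK independently of αq, while feedback during overnight expression can blunt the mutant's signal. These would matter if vehicle-treated mutants barely exceeded empty vector. Low serum should preserve a usable window, and with equal activity neither effect should favour one construct.

Both constructs should therefore show raised phospho-ERK with vehicle and a similar fall towards the empty-vector level with YM-254890. Empty vector should stay low in both conditions, and total ERK should be essentially unchanged. The myristoylated protein will be silenced despite remaining at the membrane, so ERK output will follow drug binding regardless of location. Persistent phospho-ERK with that construct alone would contradict the supposed mechanism.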